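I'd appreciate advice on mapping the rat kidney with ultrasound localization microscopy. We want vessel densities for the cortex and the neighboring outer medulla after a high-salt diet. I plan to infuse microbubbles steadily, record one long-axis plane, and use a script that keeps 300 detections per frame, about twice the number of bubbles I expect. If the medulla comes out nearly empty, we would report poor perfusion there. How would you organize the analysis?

Put an uncapped reconstruction ahead of any claim about perfusion. In the rabbit eye, PALA limited to 200 detections per frame can erase the retinal vessels, although the limit exceeds the expected bubble count. Whether your kidney script loses a bed this way needs checking, and your twofold margin doesn't settle it.

Save the raw frames from both diet groups. Process them with your usual settings, then again with only the cap removed, logging detections per frame. Compare the medulla with an avascular region, such as bubble-free coupling gel within the field.

If the uncapped count never reaches 300, or your densities stay the same, keep the cap. If the medulla remains empty, examine the filters, imaging plane and sensitivity, and then true perfusion.

If coherent medullary vessels emerge above background, the cap was hiding them. Use that map as a diagnostic, since false localizations can make it unfit for measuring density. In that case, copy in full a kidney pipeline that resolves both beds with low background, and measure both groups with it.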